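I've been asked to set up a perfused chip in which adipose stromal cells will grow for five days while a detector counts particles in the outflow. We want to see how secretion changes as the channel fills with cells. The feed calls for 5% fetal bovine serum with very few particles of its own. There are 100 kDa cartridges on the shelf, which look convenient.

Equally clean sera can support very different growth. Those cartridges would remove most of the protein, and these cells grow poorly in 5% filtrate, so my channel might never fill. Polyethylene glycol clears about as many particles and preserves growth. I'll make the serum 10% in PEG 6000, chill it overnight at 4°C, spin for 30 minutes at 1,500 × g and feed 5% sterile-filtered supernatant. I need on-chip cell counts against untreated serum, plus a PEG-only run. If either disappoints, I'll ultracentrifuge diluted serum. Otherwise, the precipitated batch supplies the chip.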